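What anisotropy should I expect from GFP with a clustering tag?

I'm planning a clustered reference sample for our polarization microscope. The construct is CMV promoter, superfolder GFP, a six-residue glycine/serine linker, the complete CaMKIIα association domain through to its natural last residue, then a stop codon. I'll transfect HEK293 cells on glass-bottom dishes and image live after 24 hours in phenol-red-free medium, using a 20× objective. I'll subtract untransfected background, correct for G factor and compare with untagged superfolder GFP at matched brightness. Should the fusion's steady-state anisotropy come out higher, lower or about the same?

Two effects pull in opposite directions here, so their sizes decide it. The association domain assembles into stacked rings of twelve or fourteen subunits in total. That slows tumbling, which raises anisotropy, but also brings GFPs close enough to exchange excitation energy, which lowers it.

Slower rotation has little room to help. Free GFP has a lifetime of around 2.5 ns and a rotational correlation time of a few tens of nanoseconds in cytoplasm, so it already retains roughly ninety percent of its limiting anisotropy. Even complete immobilization would add only about a tenth, and your flexible linker will allow some wobble.

For energy transfer, spacing is what counts. The GFP-to-GFP Förster distance is about 4.7 nm. You have omitted the kinase domain and its long tether, so the barrels sit directly around a hub roughly 11 nm wide, probably with several neighbours within 4 to 6 nm. Even an isolated pair at the Förster distance emits about a third of its photons from the partner that wasn't excited. Parallel chromophores would preserve polarization, but the ring geometry and glycine/serine linkers make that unlikely. Transfer should comfortably outweigh the rotational gain.

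Could too few neighbours be fluorescent? Superfolder GFP matures quickly, so most should be working at 24 hours, and endogenous CaMKII in HEK293 cells should be too scarce to dilute a CMV-driven fusion much. Having several neighbours also makes an occasional dark one unimportant. As for the optics, a 20× objective causes modest polarization mixing that lowers both readings without reversing their order, and your brightness matching keeps background and detector effects comparable.

Expect the fusion to come out clearly lower. If untagged GFP reads about 0.30, my rough estimate would be 0.18 to 0.25, with much more confidence in the direction than in the value. The drop levels off as more fluorophores share the excitation, so it won't count subunits, but a clustered reference doesn't need to. Build it as designed.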